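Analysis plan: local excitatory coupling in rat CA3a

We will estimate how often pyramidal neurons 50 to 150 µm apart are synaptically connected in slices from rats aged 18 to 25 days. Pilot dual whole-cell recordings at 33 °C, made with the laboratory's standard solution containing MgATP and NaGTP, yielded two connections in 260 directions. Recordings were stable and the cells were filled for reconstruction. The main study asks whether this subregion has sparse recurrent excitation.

Rationale. The pilot cannot establish sparseness, because nucleotides escaping from approaching pipettes may depress transmission before acquisition. Stability criteria would not reveal this. Support for the effect is limited, so we will estimate it directly.

Allocation. Separate slices from each rat will be assigned alternately to standard or ATP/GTP-free solution, holding temperature, location and spacing constant. We will test approximately 500 directions per arm, to distinguish 1% from 4%. Approach pressure and repeated attempts will be limited, and response amplitudes will be followed for rundown.

Primary analysis. Each arm's rate will be its connections divided by its tested directions. We will report both rates and the free-to-standard ratio, with 95% intervals accounting for clustering within rats.

Secondary analysis. We will count axon-to-dendrite contacts in unresponsive pairs. Frequent contacts will weigh against truncation, but will not be counted as synapses.

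Interpretation. A ratio clearly above one will indicate masking, and the nucleotide-free rate will become our estimate, with the caveat that weak connections may be missed. A wide interval spanning one will be reported as inconclusive.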